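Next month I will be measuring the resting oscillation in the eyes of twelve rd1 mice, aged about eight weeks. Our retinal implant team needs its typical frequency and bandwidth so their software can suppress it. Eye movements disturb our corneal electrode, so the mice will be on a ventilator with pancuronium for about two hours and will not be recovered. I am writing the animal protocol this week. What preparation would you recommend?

Most people would reach for urethane, which lasts the whole session. However, it drags the rd1 peak to about 7-8 Hz and makes it some 4 Hz narrower, misleading your software team. Specify ketamine/xylazine instead (87.5/10 mg/kg intraperitoneally). This gives 10-15 Hz, agreeing with isolated retina, and roughly 5 Hz of width, even with pancuronium and ventilation. Establish 10% ketamine top-up timing in unparalysed mice, ensure surgical anaesthesia before paralysis and monitor heart rate throughout. Data are few and awake values unconfirmed, so ask for adjustable filter settings.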